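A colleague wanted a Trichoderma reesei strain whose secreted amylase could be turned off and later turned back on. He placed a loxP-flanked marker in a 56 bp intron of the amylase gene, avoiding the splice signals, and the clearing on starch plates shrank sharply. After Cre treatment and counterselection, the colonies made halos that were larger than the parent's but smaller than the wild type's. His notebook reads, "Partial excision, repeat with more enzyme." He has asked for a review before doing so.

Even perfect Cre excision leaves a 34 bp loxP site in the gene, plus any cloning bases outside the original pair. Inside a short fungal intron, that addition can substantially reduce function although the donor, branch point and acceptor survive. Small halos therefore do not establish partial excision.

He should first genotype the colonies with two flanking primers and one cassette primer. Excised and cassette bands together suggest mixed nuclei. A lone product of wild-type length plus the remnant means that excision is complete, and more Cre will not help.

In that case, the useful change is to rebuild with the cassette about 7 bp upstream of a well-supported start codon. He should delete nothing, minimise cloning sequence and ensure that the remnant adds no start codon. The cassette should still shut the gene off, with a better prospect of full recovery.

Support for this placement is thin, and findings vary between labs. He should check it by plating equal inocula of several confirmed excisants, the parent and wild type, then following when halos appear and how large they become.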